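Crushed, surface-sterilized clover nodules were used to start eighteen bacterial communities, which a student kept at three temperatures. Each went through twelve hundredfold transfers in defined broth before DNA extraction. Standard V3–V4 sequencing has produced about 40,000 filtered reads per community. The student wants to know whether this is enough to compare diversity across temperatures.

A sequencer samples whatever the primers have copied. If a library has N reads and a fraction f is bacterial, its useful depth is Nf. Reaching a bacterial depth D therefore requires N ≥ D/f.

In fresh plant tissue, plastid and mitochondrial rRNA genes can drive f toward 0.01, multiplying the requirement a hundredfold. That is when one pilots chloroplast-discriminating V5–V7 primers with size selection, adding C3-capped blockers against any organelles that remain abundant.

Here, twelve hundredfold transfers have diluted the original clover material by 100¹², or 10²⁴. Bacteria regrew after each transfer, while organelles could not. Thus f is effectively 1, and the condition reduces to N ≥ D.

The student should analyze the existing libraries normally. Plot a rarefaction curve for each, and accept the depth if all flatten before their reads run out. Then subsample to a common depth and compare diversity across temperatures. Experience with read yields differs from lab to lab, so take D from these curves and confirm f in the ordinary taxonomy table.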